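Can an identical assay be unfair to one genotype? After inflammatory stimulation, normal macrophages burst, while those lacking the pore protein gasdermin D persist. Burst cells stop contributing to a well's fluorescent readout of oxidants, so unequal responses can look equal. Whenever genotype affects which cells register, the comparison is skewed.

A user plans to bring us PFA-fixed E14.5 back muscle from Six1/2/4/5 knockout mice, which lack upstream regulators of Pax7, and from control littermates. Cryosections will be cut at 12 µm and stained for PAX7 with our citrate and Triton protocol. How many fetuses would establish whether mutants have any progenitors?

Here too, genotype may decide which cells register, and replication only repeats that bias. Mutant progenitors probably contain less PAX7, so every fetus could score zero despite having some. Unlike the macrophages, they needn't be damaged to disappear, so the remedy lies in the staining.

Settle detection before animal numbers. Citrate and Triton suffice for littermates, but this mutant's reduced population needs acetone at −20°C for 10 minutes, then 10 minutes of air-drying before blocking. The evidence is qualitative, and whether to keep citrate is unsettled. Send us adjacent mutant sections to try citrate, acetone and both, with no-primary controls. We will apply the best treatment to both genotypes and estimate replicates from those counts.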